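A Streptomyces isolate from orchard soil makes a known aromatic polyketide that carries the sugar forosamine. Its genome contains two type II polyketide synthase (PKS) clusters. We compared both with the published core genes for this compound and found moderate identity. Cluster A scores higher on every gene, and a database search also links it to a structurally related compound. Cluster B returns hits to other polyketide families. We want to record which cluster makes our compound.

Start with what generates the scores. Core genes descend from shared ancestors and are conserved across different products, so moderate identity mostly measures ancestry. Neighboring genes are often inherited together, so A's wins and its database hit may all repeat one signal. The producer can therefore lose every comparison.

Forosamine, however, requires particular enzymes, so their location is more informative. Search the whole genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS. Look for complete hits grouped near a glycosyltransferase.

Suppose they lie in B, alongside a ketosynthase, chain length factor and acyl carrier protein. B can then account for both backbone and sugar, and nothing is left for A to explain. It follows that your first hypothesis should be that B makes the whole molecule. Invoke cooperation only if a function is missing or experiments demand it. If both clusters carry the sugar genes, record the origin as unresolved.

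Evidence is thin and mixed across laboratories, so this may not hold for your isolate. Check that inactivating B's ketosynthase abolishes production and that complementation restores it.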